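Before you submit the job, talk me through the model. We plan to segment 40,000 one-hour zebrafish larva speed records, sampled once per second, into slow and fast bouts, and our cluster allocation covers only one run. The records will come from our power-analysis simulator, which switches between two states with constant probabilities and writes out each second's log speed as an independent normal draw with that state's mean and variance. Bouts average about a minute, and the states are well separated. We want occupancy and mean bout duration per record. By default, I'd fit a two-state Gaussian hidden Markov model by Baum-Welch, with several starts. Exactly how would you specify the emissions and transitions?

With only one run, I need to know whether the fit could finish cleanly and still give wrong durations. The usual cause would be autocorrelated or heavy-tailed speeds within a bout, which a Gaussian HMM can explain away as spurious switches. Here, though, the simulator draws independent normal log speeds, so that cannot arise. Constant switching probabilities also give geometric bout lengths, exactly as the model assumes. Real larvae might need autoregressive emissions or explicit duration distributions, but these records do not.

Is there enough information per record? An hour gives 3,600 observations and about 60 bouts, roughly 30 per state. That is ample for the emission parameters. Each mean duration will have a sampling error of around 18% as an estimate of the generating value, but that belongs to a one-hour recording and is something the power analysis should retain. Well-separated states and several starts make poor local optima unlikely, and ordering the states by mean resolves label switching. The total of 144 million observations is modest for compiled two-state recursions, and the records can be fitted independently.

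I would fit each record separately, with one univariate Gaussian per state on the log speed as written, each having its own mean and variance. The transition matrix would be a constant two-by-two matrix with both switching probabilities free. I would initialise the means near the lower and upper clusters of values and the self-transition probabilities near 59/60, varying these across starts and keeping the highest likelihood, with the usual scaled recursions. The lower-mean state is slow. Occupancy is the average posterior probability of each state, and mean bout duration in seconds is one divided by that state's fitted probability of leaving.

The model matches the process generating the data, so I see no material risk of misspecification. I would submit the default Baum-Welch job as planned.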